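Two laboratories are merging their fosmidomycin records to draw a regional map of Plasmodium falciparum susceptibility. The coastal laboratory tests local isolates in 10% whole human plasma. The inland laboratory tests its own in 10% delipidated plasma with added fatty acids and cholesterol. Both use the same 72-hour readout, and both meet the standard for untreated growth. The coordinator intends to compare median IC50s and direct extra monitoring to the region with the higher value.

**1. What would the map show if the two parasite populations were equally susceptible?**

The coast would probably look about threefold less susceptible. Plasma at only 10% furnishes lipid, thought to be geranylgeraniol, that parasites salvage for prenylation when the drug limits synthesis. Inland processing depletes it, and the added nutrients are no substitute. The growth standard misses this because salvage is dispensable without drug.

**2. What should happen before monitoring is allocated?**

Retest isolates from both regions together in matched media. Halve each donor's plasma, delipidate and dialyze one half, and supply its medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Center that arm's twofold dilutions threefold below the whole-plasma IC50, reaching sixteenfold each way. The geometric mean of the paired whole-to-delipidated IC50 ratios estimates the medium effect. Compare regions only within one medium. Simply dividing coastal records by three is unsafe, as the factor has not been established across parasite backgrounds.

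**3. Would adopting delipidated plasma or lipid-rich albumin everywhere remove salvage from the measurement?**

It would improve comparability, but salvage would remain. Such albumin contains geranylgeraniol, while incomplete extraction or red cells may supply delipidated cultures. Estimating sensitivity without salvage calls for a prenol kinase knockout.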